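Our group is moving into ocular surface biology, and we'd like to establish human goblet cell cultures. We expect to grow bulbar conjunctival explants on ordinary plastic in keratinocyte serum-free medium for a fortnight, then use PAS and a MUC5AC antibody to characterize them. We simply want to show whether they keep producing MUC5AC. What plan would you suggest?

A verdict based on those two stains would credit the cultures with production they have largely lost. Both remain positive after a fortnight in this system, and mucin is still released, but MUC5AC transcript is undetectable and the full-size protein is scarcely present in lysates.

Build your plan around a western blot. On the day each donor's tissue arrives, use dispase to isolate some fresh cells and store their lysate. Collect outgrowth lysates on days 7 and 14. Reduce all three, run 12 µg of protein apiece on a 3–8% Tris-acetate gel, and probe for MUC5AC. Measure only the broad signal around 500 kDa, as the smaller bands can mislead, and express it per microgram relative to that donor's fresh cells.

Support this with RT-qPCR at the same time points, normalized to CYC1, ATP5B, RPL13A and TOP1, and keep the stains for morphology. A passing level has yet to be defined, so make the proportion of full-size protein remaining your headline result.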